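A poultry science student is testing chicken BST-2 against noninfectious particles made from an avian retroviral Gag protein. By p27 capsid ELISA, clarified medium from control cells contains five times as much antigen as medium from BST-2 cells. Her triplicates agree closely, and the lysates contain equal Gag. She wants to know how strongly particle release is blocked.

**1. The usual approach reports the ELISA ratio as a particle ratio, which can understate the block. Why?**

The antibodies also recognize capsid outside particles. When BST-2 holds particles on the cell, this free protein can become most of what is left in the medium. Neither close triplicates nor matched lysates would reveal that.

**2. What can she claim today?**

Supernatant antigen fell fivefold, and particles probably fell at least that much. An effect of twentyfold or more is plausible. However, laboratories disagree about this gap, so she must test for it and cannot borrow a multiplier.

**3. How should she test for it?**

She should reserve some of each medium, spin equal volumes at 23,000 g for three hours, and confirm that antigen in the pellet and remaining liquid sums to the input. For each condition, f is pellet antigen divided by input antigen. Her pellet ratio is then 5 × f(control) / f(BST-2). If the fractions were 0.8 and 0.2, it would be 20. If they were similar, fivefold would stand.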